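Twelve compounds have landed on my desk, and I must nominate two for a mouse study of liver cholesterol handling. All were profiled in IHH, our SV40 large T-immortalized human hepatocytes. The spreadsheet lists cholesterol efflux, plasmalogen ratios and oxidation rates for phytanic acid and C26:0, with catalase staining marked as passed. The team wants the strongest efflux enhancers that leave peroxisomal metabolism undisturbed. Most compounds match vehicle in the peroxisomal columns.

Sorting the spreadsheet would assume that vehicle means healthy. In IHH, absent PEX7 keeps PTS2-tagged enzymes out of peroxisomes, so plasmalogens and phytanic acid α-oxidation are already severely reduced. A compound that damages either pathway could look harmless. Catalase takes the separate PTS1 route and C26:0 oxidation persists, which explains the pass.

Before nominating anything, I need to do three things.

1. I'll have our cells stained for thiolase and catalase next to HepG2. Cytosolic thiolase with peroxisomal catalase would show that we share the defect, which has so far been characterized in one stock.

2. I'll retest the leading compounds for α-oxidation in HepG2 and for plasmalogens in control skin fibroblasts, using C18:0 dimethylacetal divided by C18:0 methyl ester.

3. I'll repeat efflux in cells with verified normal plasmalogens. HepG2 may itself be very low, so it qualifies only after comparison with fibroblasts in one assay.

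The efflux ranking stays provisional meanwhile. Plasmalogens influence cholesterol handling, although the consequences in IHH have not been measured.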